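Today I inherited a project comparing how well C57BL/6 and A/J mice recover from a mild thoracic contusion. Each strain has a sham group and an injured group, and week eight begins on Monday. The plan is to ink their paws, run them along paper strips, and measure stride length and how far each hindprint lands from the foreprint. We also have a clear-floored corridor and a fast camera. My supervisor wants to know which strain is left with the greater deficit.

A/J mice have short strides and abnormal paw placement even when uninjured, and those are exactly the things our ink would measure. A mild contusion could worsen placement in C57BL/6 while leaving A/J tracks much as they were. I might then call A/J the better recoverer even if it is worse off.

I need to know which paws are down together, and paper holds no timing. I will film from below, averaging three or more unbroken passes per animal. For A/J, my main outcome will be girdle support, or 100 × frames with only the front pair or only the hind pair down / all frames scored. Four-paw support will back it up. For C57BL/6, I will keep print position and add hindpaw base of support.

Each injured group gets a two-sided comparison with its own shams, repeated with speed adjustment. Since different readouts cannot rank the strains directly, I will use Basso scores as the common scale.

These choices rest on sparse CatWalk evidence, so I will first check on a few animals that our video separates sham from injured mice.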